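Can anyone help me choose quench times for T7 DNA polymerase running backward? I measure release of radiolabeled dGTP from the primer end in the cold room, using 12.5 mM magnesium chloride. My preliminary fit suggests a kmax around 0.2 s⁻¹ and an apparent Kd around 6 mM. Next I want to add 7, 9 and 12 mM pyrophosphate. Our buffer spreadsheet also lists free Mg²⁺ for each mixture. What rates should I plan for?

**Best answer:** Use k = kmax[PPi]/(Kd,app + [PPi]) as it stands. It gives 0.11–0.13 s⁻¹, or half-lives of about 5–6 seconds. Leave the free Mg²⁺ column out of the prediction. Multiplying by metal occupancy can put your top rate severalfold too low, probably because this enzyme's chemistry far outpaces nucleotide release and can slow somewhat without showing.

Mixing order is crucial, because all three concentrations exceed the roughly 5 mM that remains soluble with magnesium. You have about half a minute before solid forms. Add PPi to enzyme and DNA without metal, having checked that it does not bind that way. Start with Mg²⁺ and about 20 µM unlabeled dGTP, then quench at 2, 4, 6, 9, 12, 16 and 20 seconds. That covers about 90% of the reaction.

This has little testing across conditions, so watch a blank for cloudiness in your own buffer. Expect single exponentials whose rates share one hyperbola. Late stalling points to precipitate, while depressed early rates warrant a repeat with extra Mg²⁺. Call the resulting constants apparent.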